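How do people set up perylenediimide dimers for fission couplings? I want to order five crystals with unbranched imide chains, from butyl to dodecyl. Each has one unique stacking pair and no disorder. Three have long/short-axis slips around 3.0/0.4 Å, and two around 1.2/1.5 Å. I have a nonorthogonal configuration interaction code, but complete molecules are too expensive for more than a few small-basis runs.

Best answer: Picking a representative pair is normally the headache, but each of your stacks offers only one.

The harder choice is where to cut, because your series puts the substituents in different surroundings. An appendage that is electronically idle on its own molecule may matter once it overhangs another, so one trimming rule needn't be equally accurate throughout.

Your three 3.0/0.4 Å crystals are the likely overhanging cases. There the chains can raise or lower the coupling, by up to about twofold, probably through hydrogens near the adjacent π core. Hydrogen or methyl caps would give good excitation energies while potentially scrambling your order.

Open the full structures and find the contacts. For those three, keep ethyl at minimum, and more if later atoms touch the core, with the chain direction and stacking copied from the crystal. For the other two, hydrogen gives approximate couplings if the chains prove to be clear, though allow roughly 10 meV. Spend your small-basis runs comparing capped and complete couplings in the crystals with contacts. Extend any cap that fails, and report as ties any crystals whose difference doesn't clearly exceed the capping error.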